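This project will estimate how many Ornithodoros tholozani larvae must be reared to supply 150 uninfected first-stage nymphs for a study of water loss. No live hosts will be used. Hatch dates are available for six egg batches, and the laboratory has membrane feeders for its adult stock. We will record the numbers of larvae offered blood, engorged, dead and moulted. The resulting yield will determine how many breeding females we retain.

Yield will be estimated from larvae fed by overnight immersion. Larvae of this species feed poorly through membranes, probably because of their size, so using the adult feeders could greatly inflate the apparent breeding requirement.

Larvae will be held in darkness at 25°C and 80% relative humidity until 14–32 days old. Groups of five will be immersed in 100 µL of heparinized bovine blood in 1.5 mL conical tubes, overnight in a 35°C water bath. Blood must be PCR-negative for Borrelia and at most one week old. After blood removal, three phosphate-buffered saline washes and drying on tissue, engorged larvae will return to holding in individual ventilated tubes. Unfed larvae will be offered blood a week later and tallied separately.

Engorgement, E, and mortality will be fractions of all larvae exposed. Moulting, M, will be a fraction of those engorged. The expected requirement after one meal is 150 / (E × M) larvae.

Because immersion time has not been optimized, we will record it and confirm nymph production in a few tubes before scaling up.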